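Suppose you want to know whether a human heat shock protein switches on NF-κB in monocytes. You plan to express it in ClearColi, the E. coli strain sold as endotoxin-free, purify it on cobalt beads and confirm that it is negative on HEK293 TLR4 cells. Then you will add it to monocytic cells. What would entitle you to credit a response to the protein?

You need more than that negative test. Affinity-purified ClearColi protein passes it, yet carries bacterial background that strongly activates THP-1 reporters with added TLR4, MD2 and CD14. Polymyxin B resin strongly reduces that activity. This is established for one protein, so check yours: compare treated and untreated samples on those reporters, at matched concentrations so that loss cannot imitate cleanup. Don't substitute the parent line, which responds weakly despite sensing synthetic TLR2 ligands well. Keep the resin step in your plan, or avoid the background by expressing in mammalian cells.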